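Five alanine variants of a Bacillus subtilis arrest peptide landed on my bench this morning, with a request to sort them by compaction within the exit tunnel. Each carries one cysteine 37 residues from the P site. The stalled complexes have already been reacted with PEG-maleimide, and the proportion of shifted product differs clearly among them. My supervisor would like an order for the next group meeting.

The customary move is to call the least labelled variant the most compact, but even fully emerged cysteines have variant-specific labelling limits. An extended chain may have the lowest limit, turning my ranking upside down.

Instead, I will move the cysteine from 45 inward to 20 in five-residue steps for every variant. I will divide each labelled fraction by that variant's outer plateau and find where the ratio falls below half. The farther that boundary lies from the P site, the more compact the chain. Today's gels tell me only about accessibility.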